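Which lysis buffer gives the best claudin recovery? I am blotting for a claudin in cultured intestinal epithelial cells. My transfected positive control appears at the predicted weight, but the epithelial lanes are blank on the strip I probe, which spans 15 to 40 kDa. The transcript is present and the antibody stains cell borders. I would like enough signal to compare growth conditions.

Before changing buffers, probe an intact membrane spanning about 15 to 250 kDa. Some claudin assemblies withstand SDS, so you may be cutting your protein off. Native claudin-23, for instance, can run near 130 kDa in T84 cells, probably as an oligomer, while the transfected protein runs at 32 kDa in HeLa. Many claudins do remain monomeric, so test yours. Load non-silencing control cells beside two independent knockdowns at equal confluence and differentiation. Whichever bands drop with both knockdowns are the ones to measure, regardless of where your positive control sits.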